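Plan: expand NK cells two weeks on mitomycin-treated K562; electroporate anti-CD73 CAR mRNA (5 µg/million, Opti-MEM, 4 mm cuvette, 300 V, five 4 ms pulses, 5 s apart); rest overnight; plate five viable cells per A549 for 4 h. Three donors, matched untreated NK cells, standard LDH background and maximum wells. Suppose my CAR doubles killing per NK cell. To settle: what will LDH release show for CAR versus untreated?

The pulses will kill some NK cells, which could leave the CAR arm short of effectors. However, most of that death occurs during the overnight rest, and I count viable cells afterwards, so both arms start at 5:1. LDH released overnight is discarded when I resuspend in assay medium, and each arm's effector-only wells correct for leakage during the assay. Electroporation therefore costs yield without materially skewing the comparison. CAR expression from mRNA should still be strong the next day.

Background-corrected LDH release will be higher with CAR cells than with each donor's untreated cells: roughly double the specific lysis if baseline killing is modest, and somewhat less than double if targets become depleted.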